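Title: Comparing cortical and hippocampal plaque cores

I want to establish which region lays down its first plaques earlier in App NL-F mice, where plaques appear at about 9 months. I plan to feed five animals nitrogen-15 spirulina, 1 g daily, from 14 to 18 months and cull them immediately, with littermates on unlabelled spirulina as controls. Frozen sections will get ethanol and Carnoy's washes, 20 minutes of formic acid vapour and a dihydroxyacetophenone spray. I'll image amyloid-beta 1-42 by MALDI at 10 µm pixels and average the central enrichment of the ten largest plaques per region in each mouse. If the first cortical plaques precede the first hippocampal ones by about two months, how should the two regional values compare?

I start with what isotope dating relies on: the material must be laid down while the label in its precursor is changing, and must then stay put. Plaque cores are reasonably stable, but would these ones form during labelling?

If cortical plaques start at about 9 months and hippocampal plaques at about 11, both precede the first labelled meal by at least three months. Their cores will be built from ordinary nitrogen-14 amyloid-beta. Newly made, labelled peptide will mostly add around them. Choosing the ten largest plaques makes this worse, because I would be favouring the oldest. For the two-month gap to register, those cores would need to be still forming after 14 months, which is unlikely to account for much of their mass.

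Could later addition rescue the comparison? Some labelled peptide may enter a core, and a 10 µm pixel may include younger material beside or above it, especially if the section misses the true centre. That could give a small signal, even a regional difference, but it would reflect plaque size, packing and later growth, with no dependable relation to onset.

I therefore expect both regional values to be similarly low, near the unlabelled controls, and that would not mean the regions started together. I would move the pulse to span onset, roughly 6 to 10 months, followed by a chase. Earlier cortical cores should then be more enriched than hippocampal cores formed as the label washes out. Staining brains at about 8, 10 and 12 months would check the order directly.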